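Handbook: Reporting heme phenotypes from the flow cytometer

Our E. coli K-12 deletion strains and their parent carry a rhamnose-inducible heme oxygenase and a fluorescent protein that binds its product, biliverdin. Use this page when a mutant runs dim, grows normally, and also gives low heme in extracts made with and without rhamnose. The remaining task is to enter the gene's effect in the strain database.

1. Record only "lower in sensor-carrying cells" for now. Uninduced promoters can leak, and the oxygenase may disturb each genotype differently.
2. Grow both genotypes induced, uninduced and with empty vector, matching medium, heme supply and harvest. Only empty vector excludes the enzyme.
3. Measure heme chemically per biomass in biological replicates, because empty-vector cells give no reporter signal.
4. Enter the empty-vector mutant/parent ratio, which alone estimates the deletion's effect. The deficit could become an excess. How often this happens is unknown, so check each strain.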